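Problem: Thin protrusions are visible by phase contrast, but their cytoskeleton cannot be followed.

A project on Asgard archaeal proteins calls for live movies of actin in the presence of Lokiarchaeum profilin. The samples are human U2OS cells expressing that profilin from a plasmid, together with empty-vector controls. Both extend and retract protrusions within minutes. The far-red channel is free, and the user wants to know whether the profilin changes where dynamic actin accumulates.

Solution: Choose a probe designed for fast actin turnover in mammalian cells, such as FastAct_X. That choice fails when the filaments are Lokiarchaeum's own, inside the living archaeon, where original FastAct labels well and its relatives barely stain. Here only the profilin is archaeal. The cells and their actin are human, so the archaeal ranking has no bearing. Follow the supplier's dilution and incubation, treat both groups identically, and use the lowest dose that gives a clear image. Make the routine check that stained cells move like unstained ones, then compare actin distributions.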